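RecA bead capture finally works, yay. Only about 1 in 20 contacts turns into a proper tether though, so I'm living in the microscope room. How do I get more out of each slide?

Congratulations! One in 20 is a workable yield, since many contacts never bring a filament into register with its target. I'd collect more events in parallel and check your target's ends.

If the target is a short blunt duplex and you apply no force, single-stranded tails may roughly triple the yield, probably by easing invasion. Use a shorter outgoing strand so that 35 to 40 nucleotides, complementary to the incoming DNA, are bare at each end of the anchored strand. Gel-purify the hybrid and run a no-RecA control, since leftover bare strands can catch beads by annealing. Skip this if you're studying initiation within intact duplex.

For more events, start with the field of view. Use the full camera sensor and the lowest magnification that still distinguishes tethered from stuck beads. Going from 100× to 40× gives you about six times the area. If you only need finished tethers, let capture run off the microscope for 15 to 30 minutes in a warm, humid box, wash gently, and record 30 seconds at each of 10 to 20 positions. If you need the moment of capture, record unattended and have the software pick out beads that stay confined for more than a few seconds.

Next, try the surface DNA at two and four times the current concentration, which gives each visiting bead more targets. Back off when tethers show reduced or lopsided motion, as that suggests multiple attachments. You can then raise the bead concentration until tracks begin to overlap. Wash any free ssDNA out of the beads before adding RecA, because those filaments use up targets invisibly.

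To get more from each coverslip, cut four to six narrow lanes in double-sided tape and start them in turn with freshly made filaments. Include ATP regeneration, such as 10 mM phosphocreatine and 10 U/ml creatine kinase, and seal the ends against evaporation. Keep one lane for nonhomologous DNA so you can tell whether the extra tethers are real.

If you're still short, 1 mM ATPγS often stabilises captures, and longer homology may help too. Like tails, both change the reaction you're measuring, so settle on them before collecting your main dataset, and keep ATP if you care about exchange kinetics or RecA release. Before changing anything, freeze single-use aliquots of the reagents that work now, so you always have a baseline to return to.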